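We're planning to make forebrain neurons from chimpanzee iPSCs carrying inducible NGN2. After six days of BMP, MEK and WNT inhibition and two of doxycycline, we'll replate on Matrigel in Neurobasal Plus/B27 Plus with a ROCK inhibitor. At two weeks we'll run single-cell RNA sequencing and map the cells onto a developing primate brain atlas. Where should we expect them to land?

Your plan assumes that regional identity is fixed once the patterning drugs come off. But cells can stay open to positional signals after deliberate patterning ends, and then the next medium becomes a further round of patterning.

In human NGN2 neurons, going straight into Plus has that effect. Posterior genes such as HOXA1 rise sharply and the cortical marker TBR1 falls, although the cells remain electrically active. The supplement's retinoids may explain this, but the cause is unproven. I can only suspect that chimpanzee cells behave likewise. If they do, yours could map ambiguously or further back than forebrain, and you might report a response to the medium as a species difference.

Keep your patterning ahead of induction, and adopt the human schedule provisionally: standard Neurobasal with B27 lacking vitamin A for seven days after replating, and Plus thereafter. Before paying for sequencing, split one induction among sister wells that receive Plus immediately, after a week, or never. Two weeks after replating, measure FOXG1, TBR1 and HOXA1. If the effect carries over, the immediate wells should have more HOXA1 and less TBR1 than the others. If a week is long enough in this species, the delayed wells should resemble the unexposed ones, and you can use the delayed schedule for the sequencing run.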